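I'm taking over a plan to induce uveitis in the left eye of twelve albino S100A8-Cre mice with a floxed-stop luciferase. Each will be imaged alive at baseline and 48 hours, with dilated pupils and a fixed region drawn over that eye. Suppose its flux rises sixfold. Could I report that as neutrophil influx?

That would compare one spot across two sessions, with nothing to say what its neighbourhood was doing. Where background is strong and changeable, a general brightening passes easily for a local one.

In reporter mice, the fur and untreated eye can themselves brighten severalfold. My sixfold rise could therefore greatly overstate the influx, or have little to do with it. Nor can I count on subtraction to rescue this line. S100A8-Cre doesn't reliably separate inflamed from fellow eyes in life, even at nearly 80% neutrophils, possibly because glowing skin hides them.

I couldn't make the claim, then. I'll ask to switch to LysM-Cre, which does give contrast in intact mice, though the evidence is slim enough to warrant a pilot. At both sessions I'll calculate (left eye − right eye) / head fur flux, and require a rise beyond baseline and shams. I'll call that myeloid influx, and get the neutrophil fraction by flow cytometry.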